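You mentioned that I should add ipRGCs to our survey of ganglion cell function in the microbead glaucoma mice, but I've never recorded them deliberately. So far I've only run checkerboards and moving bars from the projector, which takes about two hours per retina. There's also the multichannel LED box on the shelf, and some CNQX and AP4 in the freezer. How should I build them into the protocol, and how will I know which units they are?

Add two LED tests at the end of each recording, allowing about 75 minutes plus dark adaptation. Count units passing either as putative ipRGCs, since synaptic blockade alone may find mostly M1 cells.

- Before drugs, dark adapt and interleave ten 10 s steps each of melanopsin-high and melanopsin-low spectra, 80 s apart, both cone-matched and rod-saturating. Look for extra late firing to the high spectrum without a matching onset increase. This may not work everywhere, and matching native cones is harder than in red-cone mice, so check it in a melanopsin knockout.
- Wash in about 50 µM CNQX and 50 µM L-AP4 for 20 to 30 minutes in darkness, adding 50 µM D-AP5 if available. Fast ON and OFF responses should disappear.
- Give 60 s steps near 480 nm at roughly 10^12, 10^13 and 10^14 photons/cm²/s, then maximum, five minutes apart. Units pass if they still respond, typically starting slowly and firing for seconds after light offset.
- Sort the whole session together to link each ipRGC to its projector responses.

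Pilot this on a healthy retina, shortening the projector run if responses are weak. You will still miss some low-melanopsin cells, so keep timing identical for bead and control eyes.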